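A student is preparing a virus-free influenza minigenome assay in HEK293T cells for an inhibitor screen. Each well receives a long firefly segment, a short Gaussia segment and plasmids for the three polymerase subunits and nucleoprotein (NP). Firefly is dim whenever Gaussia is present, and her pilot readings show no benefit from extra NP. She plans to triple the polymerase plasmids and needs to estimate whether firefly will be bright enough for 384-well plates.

**1. Can she count on a brighter signal?**

No. Extra polymerase alone can lower both signals, especially firefly. NP that sufficed at baseline may become inadequate, although that explanation is unproven. Her best starting choice is to raise all four support plasmids in proportion.

**2. What should she measure before choosing the plates?**

She should replicate baseline, extra NP, extra polymerase and both increases at constant total DNA, running the reporters separately and together. Dividing each raw signal by its matching baseline gives the change in output. Within each condition, firefly (F) and Gaussia (G) give the balance, R = (F together / G together) / (F alone / G alone). Values below one favour Gaussia.

**3. If R rises, can she scale her brightness estimate by the same factor?**

No. R can rise because firefly alone has fallen, so she must inspect all four readings. Her estimate must come from raw firefly in wells containing both reporters, compared with background at her own doses in the intended plate format.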